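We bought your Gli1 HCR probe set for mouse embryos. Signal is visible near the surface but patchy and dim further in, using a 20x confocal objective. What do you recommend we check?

Signal that fades with depth most likely reflects light scattering or limited reagent penetration. To distinguish them, cut through a stained embryo and image the cut face. A bright interior points to optics, while a bright rim with a dim core points to penetration.

1. If it is optics, clear the sample, for example in Ce3D or fructose-glycerol. Check your objective's working distance and immersion medium, since a dry 20x loses signal quickly with depth, and increase laser power through the stack. DAPI fading alongside Gli1 also suggests this cause.

2. If it is penetration, bisect the embryo or dissect out your region. Include methanol dehydration and titrate proteinase K, starting around 10 µg/ml for 15 minutes at E9.5 and testing longer for older embryos. Avoid fixing beyond overnight in 4% PFA at 4°C.

3. If the core remains dim, extend hybridization to two days and amplification to 24 hours with rocking. Raising the probe concentration to 16 to 20 nM and using 647 hairpins also helps with a modestly expressed gene like Gli1.

4. Compare the pattern with known expression, since Gli1 is naturally regional. The ventral neural tube and posterior limb bud are good landmarks around E10.5.

For E12.5 and older, 100 to 200 µm vibratome sections are a dependable fallback. If those are patchy too, send us the lot number, stage, protocol and images.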